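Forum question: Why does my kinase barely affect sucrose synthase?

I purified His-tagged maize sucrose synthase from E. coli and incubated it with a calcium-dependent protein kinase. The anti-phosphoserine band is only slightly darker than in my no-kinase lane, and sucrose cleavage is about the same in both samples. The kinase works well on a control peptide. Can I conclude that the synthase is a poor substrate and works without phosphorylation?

Best answer: Data like these can arise when E. coli's own Ser/Thr kinases modify a protein during expression, even one with no kinase domain. That phosphate darkens the control lane, may fill your kinase's target sites and may already support activity. Omitting kinase therefore does not guarantee an unphosphorylated control. Unless intact mass spectrometry shows that your preparation is unmodified, make that control yourself, starting from these conditions.

1. Dialyze against 1,000 volumes of 20 mM MOPS pH 7.5 and 1 mM DTT, with salt if needed for solubility. Save an untreated portion.
2. Treat with lambda phosphatase in its buffer with 1 mM MnCl₂ for two hours at 30°C, titrating the dose until the signal stops falling. Take a mock without phosphatase through every step.
3. Repurify to remove the phosphatase, or add orthovanadate to all samples after checking that your downstream enzymes tolerate it.
4. Incubate stripped protein with kinase for one hour at 30°C in 50 mM HEPES pH 7.9, 10 mM MnCl₂ or the kinase's preferred metal, 1 mM DTT and 0.2 mM ATP, plus the calcium your kinase needs. Include a kinase-dead control.
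5. Blot untreated, mock, stripped and rephosphorylated samples, divide phosphoserine signal by His signal, and assay equal amounts for sucrose cleavage.

If signal and activity both fall and then return with kinase, phosphorylation probably promotes activity. That return is essential, since handling damage could explain a loss alone. If activity survives verified stripping, phosphate is dispensable in this assay. If the band resists phosphatase, suspect nonspecific antibody binding or inaccessible sites.

Evidence for this host effect is thin and its frequency is unknown, so let the comparison decide for your protein. Confirm sites by mass spectrometry and mutagenesis before claiming a strict requirement, and test regulation in maize separately.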